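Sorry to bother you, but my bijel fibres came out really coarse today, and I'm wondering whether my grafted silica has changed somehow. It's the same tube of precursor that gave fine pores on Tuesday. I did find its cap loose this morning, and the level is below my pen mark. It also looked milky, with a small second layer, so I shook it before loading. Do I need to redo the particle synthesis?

No, I wouldn't redo the synthesis. The loose cap, lower level and second layer all point to evaporation, and your silica is very probably fine. Losing solvent pushes the precursor into the two-phase region, so it separates before you extrude it. Shaking only turns that into an emulsion, whose droplets give you coarse fibres.

Make a small fresh precursor from the same particle stock, check that it is a single phase and looks as it did on Tuesday, and spin it into a fresh bath at the same settings. Fine pores will clear the particles. If it is still coarse, check the composition and bath first, then compare the stock's DLS size with an earlier value. If it has aggregated, try sonicating before making more.

If particles are scarce, you can try rescuing the old tube. Add your precursor solvent dropwise, mixing between additions, until it clears and stays as one layer, then sonicate briefly with the cap on. Keep that for practice runs, because other components may have evaporated too and the composition is now uncertain.

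Next time, use a small, nearly full vial with a PTFE-lined cap and weigh it before storage, which reveals losses far better than a pen mark. If it ever turns milky again, take that as your cue to remake it.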